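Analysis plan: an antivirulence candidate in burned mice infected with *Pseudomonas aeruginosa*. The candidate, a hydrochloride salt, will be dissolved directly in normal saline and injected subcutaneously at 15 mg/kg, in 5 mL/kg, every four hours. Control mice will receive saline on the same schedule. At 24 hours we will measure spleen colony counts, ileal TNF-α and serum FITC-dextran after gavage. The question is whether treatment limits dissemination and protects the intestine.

Most investigators would simply compare treated mice with the saline controls, and here that is correct. The comparison can mislead when a poorly soluble drug is carried in DMSO/PEG400, which can itself suppress *P. aeruginosa* and inflammation and leave little disease to treat. This candidate goes straight into saline, so neither solvent is present. The vehicle control already is the saline control, and no reformulation, vehicle pilot or extra arm is needed.

1. We will prepare the dose at 15 mg/kg divided by 5 mL/kg, or 3 mg/mL. We will check pH, sterile-filter the solution, and confirm its concentration and stability over the dosing period.
2. The primary outcome will be log₁₀ colony-forming units per gram of spleen. For 80% power at a two-sided 5% level, each group needs approximately 16 × (s/Δ)² mice, where s is the expected standard deviation and Δ is the smallest worthwhile difference.
3. Mice will be randomized after inoculation, with treatments balanced across cages and experimental days. Both groups will receive identical analgesia, resuscitation fluid and injection volumes per kilogram.
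4. Staff who dose animals, count plates or run assays will work from coded labels. Humane endpoints will be fixed beforehand, and every early death or euthanasia will be reported by group.
5. We will compare log counts using Welch's t-test and report the difference with its 95% confidence interval. Spleens yielding no colonies will be assigned the detection limit, with a rank-based test as a sensitivity analysis.
6. TNF-α, normalized to tissue protein, and serum FITC-dextran will be log-transformed and compared in the same way, with Holm's correction across these two secondary outcomes.
7. We will plot every animal and express effects as ratios of geometric means.

A reduction relative to saline will be attributed to the candidate at this dose and schedule.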